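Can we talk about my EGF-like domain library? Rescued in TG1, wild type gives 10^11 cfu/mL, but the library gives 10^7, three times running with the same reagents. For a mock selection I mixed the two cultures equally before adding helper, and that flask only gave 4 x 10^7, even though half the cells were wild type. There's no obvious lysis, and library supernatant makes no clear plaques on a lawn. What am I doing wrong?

Probably nothing. Variants that harm only their own cell should only have halved the mixed flask's yield, so something is spreading to the wild-type cells. My best bet is that released phagemids carry harmful variants into other cells through F pili. That mechanism is unproven, but try producing in cells without pili, especially if your helper lacks gene III.

Transform DH5alpha with helper DNA, then electroporate in the library plasmid pool. Three transformants per clone retains about 95% of an even library. Grow overnight at 32°C with 50 µg/mL ampicillin and 70 µg/mL kanamycin, assuming the usual markers. Titer on TG1, looking for at least 10^10 cfu/mL.

The main alternative is a stray filamentous phage. Infected cells resist helper and are lost in kanamycin, with no lysis and easily missed turbid plaques. Less likely are a lytic phage, which should have given clear plaques, or a bacterial contaminant that inhibits TG1. I'd run these checks alongside:

- Grow both stocks without helper and filter the supernatants. Spot dilutions on fresh log-phase TG1 and an F-minus strain in top agar. Turbid plaques only on TG1 indicate filamentous phage, while plaques on both suggest another phage.
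- PCR both helper-free cultures for an M13 gene absent from your phagemid, such as gene II. This gives a same-day answer and catches phage that plaque poorly.
- Plate cells after helper infection on ampicillin with and without kanamycin. Far fewer double-resistant colonies from the library means helper isn't establishing.
- Streak the library to look for mixed colony types.

If it is stray filamentous phage, retire those glycerols and go back to DNA, preferably the original ligation. A library miniprep will also contain phage replicative form, so cut it with an enzyme that spares your phagemid and treat with an exonuclease that removes linear and single-stranded DNA, such as T5. Electroporate fresh TG1, aiming for tenfold coverage, and repeat the PCR before banking. If contamination persists, amplify the inserts and reclone into clean vector. Retransforming should also remove the other two contaminants.

Use fresh media, filter tips and disposable flasks, and test the competent cells and recovery medium first, since either could be the source. Then try a 10 mL rescue of the cleaned stock, growing in 2% glucose, infecting at OD600 0.5 with an MOI of 10 to 20, and producing overnight at 30°C without glucose.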